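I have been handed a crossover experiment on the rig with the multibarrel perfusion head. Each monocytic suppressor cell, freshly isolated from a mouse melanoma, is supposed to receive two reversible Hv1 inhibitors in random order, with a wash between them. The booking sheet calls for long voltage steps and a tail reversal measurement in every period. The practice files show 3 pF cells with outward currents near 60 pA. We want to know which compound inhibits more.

Faster perfusion won't enlarge those tails. Residual leak will pull their reversal toward zero, and I would reject good cells in every period. Repeated long steps may also end the recording early.

I'll use buffered, impermeant solutions, pH 6.2 inside and 7.4 outside, holding at −80 mV. Every 10–15 seconds I'll sweep from −60 to +150 mV in two seconds. Each sweep gets its own straight-line fit over −60 to −30 mV, provided that region is linear and subthreshold. I'll subtract that line throughout and average two or three readings near +145 mV.

My evidence for Hv1 will be reversible shrinkage and a rising threshold in bath pH 6.4, 6.2 and 5.7, plus about 75% inhibition by 200 µM ClGBI. That barrel opens last because it washes out slowly. I also need steady leak and baseline, with signal above subtraction error.

I'll compare plateau fractions of baseline against time-matched vehicle. If pilot cells cannot last both periods, each gets one compound. Either drug could be changing gating, which ramps cannot separate from block.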